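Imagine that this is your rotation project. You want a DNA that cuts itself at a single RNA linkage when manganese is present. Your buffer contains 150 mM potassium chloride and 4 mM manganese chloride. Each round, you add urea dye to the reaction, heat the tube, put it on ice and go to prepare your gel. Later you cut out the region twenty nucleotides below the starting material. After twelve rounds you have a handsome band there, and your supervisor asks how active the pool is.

Load the sample the moment it leaves the heat. Of everything I tell you today, that habit matters most. Your tube contains potassium, and as it cools, some guanine-rich strands fold up again, probably as quadruplexes. They need only minutes, and urea does not reliably stop them. A folded strand can run well ahead of its true length, right into the slice you are about to cut. Do that twelve times and you may have bred a pool that is excellent at folding and cuts nothing.

So here is your new routine, in order. Get the gel ready. Quench with twice as much EDTA as you have manganese, which also protects the RNA linkage during heating. Ethanol-precipitate, then wash with 70% ethanol, because EDTA will not deal with the potassium. Dissolve the DNA in 7 M urea with EDTA, and add no salt. Give it five minutes at 90 degrees Celsius, and go straight into the well. Could you just run the gel warm? I wouldn't trust that, since these folds can hold to around 60 degrees even in urea.

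Now, what do you tell your supervisor? Say that you need three checks first. Recover the band, heat it without salt and rerun it immediately next to markers. If it climbs back to full length, it was whole all along. Make the pool without its RNA linkage and handle it the old way. If the band persists, RNA cleavage cannot explain it. And put different colours on the two ends, because a real cut gives you two pieces and sends the colours to different places. Showing that the band needs manganese is no substitute, as metals can promote folding as well.

We don't know how commonly selections go wrong like this, and yours may be fine. But if folders have taken over, thaw an early round and start again with the new routine.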